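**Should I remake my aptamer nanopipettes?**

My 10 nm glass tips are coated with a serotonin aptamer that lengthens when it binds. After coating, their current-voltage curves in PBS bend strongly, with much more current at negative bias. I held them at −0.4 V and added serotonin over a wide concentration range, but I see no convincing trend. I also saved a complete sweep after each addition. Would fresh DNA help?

**Best answer:** Look at the positive half of those sweeps before ordering anything. A working sensor can be flat at negative bias.

As the DNA layer swells, its charge spreads out and rectification weakens, so the big current shrinks and the small current grows. Swelling is also believed to ease ion movement, making both grow. The two contributions oppose each other where you recorded and reinforce each other on the low-current branch.

Take the current near +0.5 V from each sweep and plot I/I_blank − 1 against concentration. Your expanding aptamer should give a rise, whereas a contracting one would give a fall. Include your lowest doses, since saturation can come well below the solution dissociation constant.

Then calculate r = log10(|I(+V)|/|I(−V)|). It should begin around −0.5 and move toward zero. Confirm that a scrambled sequence gives no response. If both branches are flat, check the coating and tip size, because 20 nm can be too wide. Evidence across pipette designs is thin, so plot both branches for yours.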